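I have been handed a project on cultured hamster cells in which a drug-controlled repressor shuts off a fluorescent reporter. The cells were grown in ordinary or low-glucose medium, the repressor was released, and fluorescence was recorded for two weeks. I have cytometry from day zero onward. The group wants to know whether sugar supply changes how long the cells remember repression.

I need day zero first. In fission yeast, low glucose and git3Δ lower Epe1 and increase boundary spreading, yet unlike epe1Δ they weaken tethered reporter silencing before release. That evidence is limited and may not transfer, so I'll overlay my starting histograms with silenced and unsilenced controls. If both media start equally silenced, I'll divide final by initial off fractions and compare by doublings. If low glucose starts brighter, I'll report weaker initial silencing and leave memory unresolved. Dividing would not make the starting chromatin equivalent.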